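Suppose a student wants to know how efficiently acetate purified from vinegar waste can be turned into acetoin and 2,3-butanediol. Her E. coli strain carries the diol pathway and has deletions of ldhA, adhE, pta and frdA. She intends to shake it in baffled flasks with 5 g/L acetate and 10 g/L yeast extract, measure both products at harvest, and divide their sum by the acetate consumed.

Yeast extract is a substrate too, and this strain makes nearly as much diol from it aerobically whether or not acetate is present.

**1. What is wrong with her calculation, and would subtraction repair it?**

It credits acetate with product that the extract supplies. Subtracting an acetate-free culture corrects the yield but leaves almost no production to study.

**2. What should she grow the cells in?**

She needs defined medium with 5 g/L acetate, vitamins and a single starting dose of 0.88 g/L aspartate. The strain cannot grow on that much acetate without amino acids. Halving the aspartate largely fails, as does replacing it with malate, succinate or oxaloacetate.

**3. Does she still need a control afterwards?**

Yes, because close to a third of the titer remains background. Net diols equal the summed titer with acetate minus the summed titer without it, and should be around 0.25 g/L. She should run the defined medium both ways and report net diols divided by acetate consumed, stating the aspartate dose alongside.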